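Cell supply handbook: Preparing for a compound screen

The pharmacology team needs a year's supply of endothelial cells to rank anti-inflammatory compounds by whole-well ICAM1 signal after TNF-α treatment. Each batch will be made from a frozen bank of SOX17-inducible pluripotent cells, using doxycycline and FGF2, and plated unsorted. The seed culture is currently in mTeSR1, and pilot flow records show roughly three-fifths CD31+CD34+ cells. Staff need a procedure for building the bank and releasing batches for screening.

1. Adapt the seed culture to albumin-free E8 before freezing the bank, allowing about three passages. Banking it as it stands could leave every batch some 30 percentage points less pure than necessary. Unconverted cells would then contribute to each well's signal and could distort compound rankings.
2. Convert a sample alongside the original mTeSR1 culture, matching induction and harvest day. Support for E8 is limited to one embryonic line, so confirm the benefit before committing a year's stock.
3. Bank the better culture and record its medium and passage history. If that is E8, thaw and expand in E8 too, so production matches what was tested.
4. Induce each batch with at least 500 ng/mL doxycycline for five days, replating at lower density and starting 25 ng/mL FGF2 on day 2. Higher FGF2 doses will not compensate for skipped adaptation.
5. Release batches only after checking CD31/CD34 co-staining and VE-cadherin on days 5–8 and confirming that TNF-α raises ICAM1. A whole-well reading cannot reveal which cells produced it.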